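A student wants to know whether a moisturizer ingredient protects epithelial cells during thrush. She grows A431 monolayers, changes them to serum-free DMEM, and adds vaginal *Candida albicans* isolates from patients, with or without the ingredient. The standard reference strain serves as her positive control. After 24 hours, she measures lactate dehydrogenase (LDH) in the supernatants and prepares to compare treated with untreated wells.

**What produces the signal?** Hyphae secrete candidalysin, which injures epithelial cells and lets LDH escape.

**Why might she miss real protection?** Most vaginal isolates form few hyphae in serum-free DMEM, so there may be no damage to prevent. The unusually filamentous reference strain still works, concealing the problem.

**What should she change?** She should infect in serum-free, phenol red-free RPMI-1640, which supports hyphal growth, using one yeast per 100 epithelial cells for 24 hours. Before judging protection, she should confirm that untreated isolates form hyphae and reproducibly raise LDH above uninfected wells.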